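## Duplicates can be older than the inversion

When dating a chromosomal inversion, it is tempting to read inverted copies at both breakpoints, with one copy in the outgroup, as proof that staggered breaks created the duplication and inversion together. That inference is unsafe. In Drosophila, the copies can predate the inversion, so their divergence overstates its age. The evidence for this age gap rests on one gene pair's synonymous divergence.

## Why it happens

A gene duplicates after the outgroup splits off, and an inversion later breaks between the copies, leaving one at each end. The outgroup cannot order these events. More generally, fixed Drosophila inversions break between duplicated genes several times more often than chance predicts, though pairs also present in the outgroup do not mislead.

## How to date the inversion

1. Map the carriers onto a dated species tree. The inversion normally falls between their common ancestor and their split from the closest noncarrier.
2. Align the breakpoint regions with each other and with an uninverted genome to find the duplicated sequence. BLASTN with an E-value of 1e-3 and word size 7 is a workable start.
3. Date the copies as T = K/(2r), where K is divergence and r is the neutral rate, 0.0111 substitutions per site per million years in Drosophila. Use noncoding sites for duplicated segments. For intact genes, use synonymous sites, after confirming with a gene family tree that both copies are co-orthologs of the outgroup gene.
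4. When the copy date fits the bracket, use it as a working estimate. When it is clearly older, report the bracket and duplication age separately.

Expect a bracket a few million years wide, only as reliable as the species dates. It works whether an older duplication or clock error explains the mismatch.

## Checking an unclear case

Inspect the closest relative lacking the inversion. Adjacent orthologs of both copies mean the duplication came first, whereas a single copy is inconclusive. Without a bracket, first try treating copy divergence as an approximate maximum age, although later gene conversion would invalidate that bound.

## Scope and default

These patterns come from fixed inversions on D. mojavensis chromosome 2, where segments duplicated by staggered breaks do give dates consistent with the phylogeny. One inversion can carry both old and new duplicates, so assess each pair separately. Other chromosomes, other lineages and polymorphic inversions are untested, so keep both histories open there.

By default, date an inversion from the species that share it.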